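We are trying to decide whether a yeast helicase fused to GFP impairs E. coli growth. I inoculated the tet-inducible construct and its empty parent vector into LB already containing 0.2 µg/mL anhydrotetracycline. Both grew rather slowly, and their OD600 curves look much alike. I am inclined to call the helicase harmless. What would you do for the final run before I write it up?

Calling it harmless now risks a false negative. An empty tet vector can itself inhibit growth when induced from the outset, leaving little contrast with a harmful construct. Testing the inducer on plasmid-free cells will not detect this.

For the final run, withhold inducer until OD600 0.5. This can spare the control while still exposing growth arrest.

1. Dilute three independent overnight cultures per plasmid to OD600 0.05.
2. Split each at 0.5 into flasks receiving your usual dose or solvent.
3. Follow OD600 half-hourly for four hours, diluting samples when necessary.
4. Confirm that the empty-vector pairs coincide, since the evidence for 0.5 is narrow. If they separate, try less inducer or later addition, and recheck expression.
5. Compute log2(OD at two hours / OD at the split), and subtract each solvent value from its induced partner. A greater loss of doublings with the helicase than with empty vector indicates inhibition.

If you find inhibition, repeat with a small tag replacing GFP, and look for filaments, which distort OD. If you find none, remember that so few doublings may miss mild effects.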